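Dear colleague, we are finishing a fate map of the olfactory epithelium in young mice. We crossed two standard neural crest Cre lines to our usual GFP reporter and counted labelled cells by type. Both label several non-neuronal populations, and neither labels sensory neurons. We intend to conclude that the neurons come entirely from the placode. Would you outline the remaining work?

First, repeat the crosses using a reporter with another locus and promoter, because both drivers inherit your current reporter's gaps. P0-Cre with ROSA26-lacZ marks some receptor neurons, while CAG-CAT-EGFP, under P0-Cre or Wnt1-Cre, can mark only their neighbours.

Next, confirm that early ubiquitous Cre labels nearly every OMP-positive neuron at your study age, and use a stage-matched Cre to confirm recombination when your drivers act. Accept negatives only from a reporter passing both tests.

Laboratories differ on this discrepancy, so check it by immunostaining both reporters in your tissue.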